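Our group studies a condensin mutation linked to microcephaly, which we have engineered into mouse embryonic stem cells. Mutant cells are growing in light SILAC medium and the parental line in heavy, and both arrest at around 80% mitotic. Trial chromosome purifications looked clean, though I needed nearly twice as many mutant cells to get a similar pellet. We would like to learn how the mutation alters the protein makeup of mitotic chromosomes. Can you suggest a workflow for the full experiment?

Your pellets suggest that the mutant chromosomes survive isolation poorly, so balance the samples on purified DNA. If you mixed cells one to one, the same selective loss would occur in the shared tube, and unchanged chromosomal proteins could look halved. An H4 correction alone is unreliable, perhaps because background proteins are not lost in proportion.

Grow about twice as many mutant cells. Keep the lines apart through identical purifications, and pool roughly three preparations of each. Quantify both pools against a linear PicoGreen standard curve before they meet sample buffer. Let the smaller pool set the DNA mass, draw that mass from each (volume equals mass divided by concentration), and process them together.

Expect light/heavy ratios near one for every core histone. Only then subtract H4's log2 ratio from each protein's log2 ratio. A persistent imbalance means you should recheck the DNA readings and consider real histone changes.

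This approach rests on condensin depletion in chicken cells, so compare DNA yield per mitotic cell and nuclease ladders in your lines. Validate hits with independent pools and intact-cell imaging.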